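An optical reading includes everything that responds at the chosen wavelength, whatever we call the channel.

Microbiologists estimate dipicolinic acid by boiling spores and measuring the liquid's ultraviolet absorbance. Unidentified material absorbs there too, so a mutant containing almost none can look normal when read against plain buffer.

Biochemists excite proteins at 295 nm to single out tryptophan. Near pH 8, some proteins give extra emission, probably from ionized tyrosines, which exaggerates the residue's apparent exposure. Both methods trust a wavelength to select one substance.

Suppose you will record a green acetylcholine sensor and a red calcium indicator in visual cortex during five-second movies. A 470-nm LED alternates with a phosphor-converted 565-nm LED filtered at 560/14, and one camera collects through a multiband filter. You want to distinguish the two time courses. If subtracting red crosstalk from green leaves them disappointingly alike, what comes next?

This plan also relies on wavelength alone to pick out one substance, so any other responder will be counted with it.

| Reading | Intended source | Extra source |
|---|---|---|
| Spore absorbance | Dipicolinic acid | Unknown material |
| Protein emission | Tryptophan | Probably tyrosinate |
| Red frame | Calcium indicator | Green sensor |

Green contamination would reduce red ΔF/F and could inflate zero-lag correlation, concealing real differences in timing.

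The particular fact to learn is that this LED has a secondary peak near 425 nm, which can pass its bandpass filter and excite the green sensor. Before changing the subtraction, insert a 450-nm longpass in the 565-nm excitation path. Test a green-only specimen with and without it, looking for a fall greater than ordinary transmission loss. If you find one, record again with the longpass and unmix from those frames.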